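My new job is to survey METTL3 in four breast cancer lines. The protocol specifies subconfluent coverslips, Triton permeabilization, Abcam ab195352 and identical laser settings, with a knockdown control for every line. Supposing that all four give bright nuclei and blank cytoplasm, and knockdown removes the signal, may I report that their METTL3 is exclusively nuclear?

I would be letting good staining in one place vouch for a negative in another. But brightness depends on access as well as abundance, and wherever a binding site is obstructed, the target can slip below detection. I remember that GFP staining in fixed brain can look mainly neuronal even when astrocytes express it too. Fixation probably hides enough sites to make those thinner, dimmer cells disappear.

My nuclei could reassure me as falsely as those neurons, while the cytoplasm goes unread. Four lines with quite different cytoplasmic pools would then look alike. The knockdown tells me that what I see is METTL3, but says nothing about whether I see all of it.

In fact, a nearly blank cytoplasm is what ab195352 gives even when METTL3 is there, though it recognizes both pools on denaturing blots. Partners or conformation might be responsible. Heating helps the brain sections, but I have no evidence that it would help here. I'll switch to Proteintech 15073-1-AP and set its dilution using the knockdowns, so that haze doesn't pass for protein. In each line, I'll check cytoplasmic detection against blotted fractions with purity markers, and against anti-tag staining of tagged METTL3, before describing any compartment as empty.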